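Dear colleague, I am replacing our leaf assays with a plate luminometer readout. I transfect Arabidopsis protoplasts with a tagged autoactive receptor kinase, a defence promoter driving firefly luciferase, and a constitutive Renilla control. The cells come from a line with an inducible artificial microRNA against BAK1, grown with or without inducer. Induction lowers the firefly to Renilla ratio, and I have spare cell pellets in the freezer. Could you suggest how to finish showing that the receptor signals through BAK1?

Reporter output depends on both how much receptor is present and how active it is, and depleting a co-receptor can reduce either. Partners can support accumulation without catalysis, so receptor levels may fall even if a kinase-dead receptor accumulates better. Renilla cannot correct for that.

Begin with your pellets, immunoprecipitating the receptor from equal total protein. Such loss is known for overexpressed SOBIR1 in Nicotiana benthamiana, but may not occur in your cells. Steady or higher levels remove the concern, whereas lower levels leave your result ambiguous.

In that case, give uninduced cells the receptor plus neutral DNA, wild-type BAK1, or untagged dominant-negative BAK1 D416N or C408Y. Adjust plasmid doses until receptor levels match. Read the reporter, then scale up for immunoprecipitation and stain with Pro-Q Diamond followed by Sypro Ruby. Express the receptor's Pro-Q/Sypro ratio as a percentage of the neutral control, with kinase-dead receptor indicating background.

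If the variants lower both luminescence and this ratio relative to wild-type BAK1, you have support for a signalling role. Finish by testing them on a ligand-induced response.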